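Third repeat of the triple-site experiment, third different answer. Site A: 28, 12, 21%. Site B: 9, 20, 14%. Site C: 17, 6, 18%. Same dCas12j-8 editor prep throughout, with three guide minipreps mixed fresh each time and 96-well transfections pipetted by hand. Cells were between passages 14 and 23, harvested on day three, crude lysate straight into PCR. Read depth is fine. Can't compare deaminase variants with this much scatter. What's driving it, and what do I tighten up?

My best bet is variation in the three-guide mix, followed closely by too few genomes getting into the PCR. The sites move independently: in run two, A and C fall by more than half while B doubles. Transfection efficiency, passage number and harvest time would tend to move all three together, so they can't be the whole explanation.

Test the readout first, because you can do that with leftover lysates. Run three independent PCRs per site from each and sequence them separately. If one lysate gives scattered answers, you have a sampling or inhibition problem, which read depth can't rescue. Purify the DNA, use about 100 ng per reaction (roughly 15,000 diploid genomes), and keep the first PCR to around 25 cycles. If the replicates agree within a couple of points, the variation arose in the wells.

In that case, replace the minipreps with endotoxin-free midipreps, quantify by fluorometer, and make one large equimolar guide pool to freeze in single-use aliquots. Dilute stocks so you never pipette less than 2 µL. Start with about 75 ng of editor and 25 ng of guide pool per well, making one transfection mix per variant for at least three wells. Seed counted cells from a narrow passage range, transfect at about 70% confluence, and fill the edge wells with PBS.

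Before comparing variants, run your current editor this way on three separate days. I'd want a coefficient of variation around 15% or less at each site. If the sites still trade places, put the guides on one plasmid, or test one guide per well, which also removes competition for the editor. For one plasmid, try a plain U6-driven repeat-spacer array, since activity-enhanced dCas12j-8 can use one without added processing elements, at least in 293T cells. Check it against your pool at equal total guide DNA, and use separate promoters if it trails. If the sites instead rise and fall together, sort on a fluorescent marker to even out delivery.

For the comparison itself, include that reference editor on every plate and express each variant relative to it, site by site. Treat days as your replicates, so that a poor transfection day largely cancels out.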